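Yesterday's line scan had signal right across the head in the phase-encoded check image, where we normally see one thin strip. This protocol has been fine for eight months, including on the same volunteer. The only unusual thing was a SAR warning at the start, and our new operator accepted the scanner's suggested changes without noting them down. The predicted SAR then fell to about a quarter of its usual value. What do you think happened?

Most likely the accepted change cut the flip angle of your saturation pulses, so they stopped suppressing signal outside the line. Those pulses usually dominate SAR in line scanning, and SAR scales with flip angle squared, so a quarter fits a halving. Going from 90 to 45 degrees leaves about 70% of the longitudinal magnetisation after each pulse.

The other candidate is that the bands were switched off altogether. A longer TR alone would need to be about four times longer, which you'd probably have noticed.

Compare yesterday's protocol with a good session, using the DICOM or raw data headers. Check saturation flip angles, pulse voltages, the number of bands, TR and transmitter reference voltage. Then reload the original on a phantom, making sure the stored copy wasn't overwritten. If the strip doesn't return, ask your physicist to check transmit calibration and the coil.

Also find out why the warning appeared. Check the entered weight and height, coil selection and head position. If it recurs with those correct, lengthen TR modestly or use longer saturation pulses, keeping their flip angle, and recheck the strip.

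Yesterday's line data are almost certainly unusable for depth profiles, because signal from across the slice collapses onto the line. Have operators photograph any SAR dialog and confirm the strip before starting functional runs.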